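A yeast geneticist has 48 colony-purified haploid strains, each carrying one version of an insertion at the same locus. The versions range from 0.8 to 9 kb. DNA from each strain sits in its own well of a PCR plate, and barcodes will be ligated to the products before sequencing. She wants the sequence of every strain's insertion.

The usual approach is one continuous long-range PCR, whose weakness is that short templates can outgrow long ones sharing the tube. After n cycles, N copies with gain g yield N × gⁿ products, so two competitors diverge by (g₁/g₂)ⁿ if their gains stay constant. Scarce mixtures benefit from short, purified rounds, where that estimate is far too pessimistic. Here each well holds one version, so there is no competitor and no ratio to compound. Run about 30 ordinary cycles with extension sufficient for 9 kb, barcode, and pool equimolar amounts.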